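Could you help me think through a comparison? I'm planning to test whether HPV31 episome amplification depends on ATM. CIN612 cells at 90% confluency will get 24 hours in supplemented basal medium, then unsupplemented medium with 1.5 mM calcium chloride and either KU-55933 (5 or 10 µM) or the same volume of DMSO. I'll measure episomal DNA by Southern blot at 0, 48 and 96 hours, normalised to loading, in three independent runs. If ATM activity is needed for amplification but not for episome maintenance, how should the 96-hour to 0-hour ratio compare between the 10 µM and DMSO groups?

The ratio reflects two processes. Undifferentiated CIN612 cells maintain HPV31 episomes at a roughly steady copy number, and calcium-induced differentiation triggers amplification in a fraction of the cells. Because the inhibitor arrives with the calcium, both groups start from the same baseline. Blocking amplification alone should remove the increase while leaving the existing episomes in place.

One concern is that KU-55933 might prevent differentiation itself, lowering viral DNA without any direct role for ATM in viral replication. To flatten the ratio, however, it would have to suppress most of the differentiation response. Confluence, growth factor withdrawal and 1.5 mM calcium together provide a strong stimulus, acting through calcium sensing, adhesion and pathways such as protein kinase C, which are not known to require ATM. A block of that size is therefore unlikely, and an involucrin or keratin 10 blot from parallel dishes would readily check it.

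Toxicity or inhibition of related kinases could also reduce the signal. However, 5 to 10 µM is the usual working range for selective ATM inhibition in cells, and normalising to loaded DNA corrects for modest cell loss. Extensive, selective loss of differentiating cells would be needed to erase amplification, and that should be apparent in the dishes.

Under the stated hypothesis, the 96-hour to 0-hour ratio should be clearly lower with 10 µM KU-55933 than with DMSO. The DMSO ratio should rise above 1, to perhaps two- to fourfold as a rough estimate, while the inhibitor ratio should stay near 1, or slightly above if inhibition is incomplete. The 5 µM group should be similar or intermediate. A ratio well below 1 is not expected, and would suggest an additional effect on episome maintenance or cell survival.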